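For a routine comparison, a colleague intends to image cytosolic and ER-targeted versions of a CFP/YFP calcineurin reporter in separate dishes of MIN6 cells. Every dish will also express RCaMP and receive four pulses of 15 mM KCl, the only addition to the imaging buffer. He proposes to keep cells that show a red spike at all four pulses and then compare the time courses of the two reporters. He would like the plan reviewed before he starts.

Score each cell's four pulses directly from RCaMP, as proposed. A clear rise that arrives with KCl and reverses on washout establishes that the cell spiked, which is all the selection rule requires.

RCaMP becomes misleading when a drug flattens its trace and the flatness is taken to mean that spiking has ended. H89 does this in KCl-pulsed MIN6 cells, and experiments using it need parallel cells expressing YC-Nano50 with RCaMP to reveal the continuing spikes. Here the cells receive only KCl, and RCaMP detects KCl-evoked spikes in MIN6 cells without inhibitors. Every cell entering the comparison will also have shown a spike at every pulse, so no conclusion depends on interpreting a silent trace.

The red indicator has the further advantage of recording Ca²⁺ in the very cell that supplies the calcineurin signal. He should use the same pulse lengths and wash intervals for both reporter versions, align the traces to KCl addition, and go ahead with RCaMP as his only Ca²⁺ indicator.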